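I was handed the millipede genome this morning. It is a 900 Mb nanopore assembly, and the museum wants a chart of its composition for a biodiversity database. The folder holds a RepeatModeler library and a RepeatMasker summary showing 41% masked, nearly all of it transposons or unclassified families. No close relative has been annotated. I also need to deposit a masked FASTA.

What catches my eye is that nearly everything masked is interspersed, and nothing in this folder searched properly for long satellites. RepeatModeler targets dispersed families, and RepeatMasker's own tandem search favors short units. Most tandem sequence could be sitting in the slice I was about to label unique.

So I will turn the interspersed hits into Ns in a scratch copy and give each scaffold to Tandem Repeats Finder with `2 7 7 80 10 50 500 -d -h -l 10`. If a maximum period of 2000 covers appreciably more of one large scaffold, I will use that throughout.

After converting to zero-based BED, I will merge the hits with all RepeatMasker intervals. Their combined length over assembly length is my total, and the newly found bases get their own slice. The same intervals will softmask the original for deposit. I cannot predict the gain, which might be small.

The transposon slices need ranges, so I will also run HiTE. Even if its interspersed total matches, it may divide the classes quite differently.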